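A faint flash in darkness draws a suppressed response from a primate retina's On parasol cells. After a spell of background light, the same flash in the same darkness can draw a larger one, probably because the suppression has weakened. An experimenter who returns to darkness to check stability may thus miss a decline.

Cancer cells offer a second case. Several days in reduced serum can leave a line almost unable to form colonies in soft agar, although the agar contains full serum. The reason is unknown. In both cases, restoring standard conditions fails to restore a standard state.

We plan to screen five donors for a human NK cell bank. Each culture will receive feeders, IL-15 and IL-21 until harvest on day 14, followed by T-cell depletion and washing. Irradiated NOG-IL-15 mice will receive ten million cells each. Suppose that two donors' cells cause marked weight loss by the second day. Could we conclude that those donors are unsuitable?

This screen also relies on a standard finish to erase what came before. The cytokine feeds correspond to the background light and the reduced serum, and the wash to the return to darkness or full serum. No common mechanism is implied, and the direction must be learned separately: recently stimulated NK cells can cause donor-dependent weight loss within 24–48 hours, probably through continued activation. Removing T cells addresses later graft-versus-host disease instead. The result would show only that these donors' cells are poorly tolerated straight from stimulation, and usable donors might be discarded.

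Matching histories is insufficient, since these already match. Instead, wash every culture 2–4 days before transfer and maintain it in cytokine-free RPMI with 10% serum. This can prevent weight loss and IFN-γ release with no apparent cost to engraftment or antibody-dependent killing, although its reliability across donors is unestablished. Check that CD69 falls and viability holds, and weigh recipients daily. If weight loss persists after a two-day rest, try four days before rejecting the donor.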